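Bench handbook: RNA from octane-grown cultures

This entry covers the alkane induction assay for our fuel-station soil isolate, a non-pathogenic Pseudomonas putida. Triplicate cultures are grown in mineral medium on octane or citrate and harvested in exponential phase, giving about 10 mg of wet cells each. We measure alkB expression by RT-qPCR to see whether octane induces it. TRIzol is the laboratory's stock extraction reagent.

The cell envelope determines what it takes to release intact RNA. Rhodococcus and Gordonia, with their mycolic acid coats, call for 40 mg/mL lysozyme at 37 °C for an hour, then a silica column. Pseudomonas is Gram-negative and has no such coat, even on octane, so proceed normally.

1. Suspend the fresh pellet directly in 1 mL of TRIzol, which lyses these cells and inactivates RNases.
2. Separate with chloroform, precipitate and wash as directed, to recover clean RNA.
3. Apply DNase, because genomic alkB also amplifies.
4. Run a gel to confirm integrity.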